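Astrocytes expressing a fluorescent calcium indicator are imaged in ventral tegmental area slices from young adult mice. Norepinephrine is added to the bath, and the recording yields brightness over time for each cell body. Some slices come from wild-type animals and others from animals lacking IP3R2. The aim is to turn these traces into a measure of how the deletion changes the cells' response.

Norepinephrine activates α1 receptors, generating IP3, which releases stored calcium. A deletion can only reduce a response that exists, so the first requirement is a working wild-type preparation. At 10 μM, almost all somata may respond, but results conflict between laboratories for unknown reasons. Test yours, turning to hippocampal astrocytes as a positive control if it stays quiet.

Now remove IP3R2. If it were the only release route, traces would flatten and counting responders would suffice. In this region, release can persist, probably through other IP3 receptors. Large oscillations then give way to a sustained rise of roughly one third the height. Both clear a noise threshold, so the counts barely differ.

The measure must therefore preserve size. Because brightness also depends on indicator expression, use ΔF/F0 = (F − F0)/F0. Fix F0 before application, because a moving baseline would absorb the plateau. Because activity soon fades, take the maximum and integral over the minute following onset. Report knockout-to-wild-type ratios alongside the traces. Support for the knockout pattern is narrow, so inspect those traces to see whether it holds.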